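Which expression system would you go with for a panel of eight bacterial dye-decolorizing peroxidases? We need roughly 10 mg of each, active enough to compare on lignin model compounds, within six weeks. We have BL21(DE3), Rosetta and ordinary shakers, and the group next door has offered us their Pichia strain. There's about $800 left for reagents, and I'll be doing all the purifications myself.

I would use BL21(DE3) with His-tagged pET constructs. Bacterial DyPs generally express well in E. coli and need no glycosylation, and 10 mg from a liter is realistic for many. Pichia would spend much of your six weeks on cloning and clone screening.

Sort out the genes first, since synthesizing eight could exceed your budget. Request published plasmids or amplify from genomic DNA where possible. Remove predicted Tat signal peptides, which are common in class A DyPs.

- In weeks one and two, clone and sequence everything in the same vector, such as pET28.
- In week three, test 50 mL TB cultures. Induce at OD600 0.6 to 0.8 with 0.1 mM IPTG, add 0.5 mM aminolevulinic acid and 0.1 mM ferrous sulfate, and grow overnight at 18 °C. Check solubility by gel and activity with ABTS against an empty-vector lysate.
- In weeks four and five, grow 0.5 to 2 L of each and purify four at a time on separate 2 mL gravity nickel columns. Desalt promptly and freeze aliquots with 10% glycerol.
- Keep week six for comparisons and repeats.

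Allow roughly $350 for cloning and sequencing, $250 for resin, media and heme supplements, and $200 for substrates.

Uneven heme loading is the biggest threat to a fair comparison. Record each Soret to 280 ratio, reconstitute pale preps with one or two equivalents of hemin, and desalt again. Report rates per heme, measured by pyridine hemochrome. Compare across pH 3 to 7, starting with 0.1 to 0.5 mM peroxide, since optima differ and excess peroxide inactivates DyPs. Include a condition with Mn(II), which stimulates some of them.

Use Rosetta for poorly expressed native genes rich in rare codons, and try a SUMO or MBP fusion for insoluble ones. If one or two still fail by week four, proceed with the rest. Pichia is worth revisiting if you later want a winner secreted at scale.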